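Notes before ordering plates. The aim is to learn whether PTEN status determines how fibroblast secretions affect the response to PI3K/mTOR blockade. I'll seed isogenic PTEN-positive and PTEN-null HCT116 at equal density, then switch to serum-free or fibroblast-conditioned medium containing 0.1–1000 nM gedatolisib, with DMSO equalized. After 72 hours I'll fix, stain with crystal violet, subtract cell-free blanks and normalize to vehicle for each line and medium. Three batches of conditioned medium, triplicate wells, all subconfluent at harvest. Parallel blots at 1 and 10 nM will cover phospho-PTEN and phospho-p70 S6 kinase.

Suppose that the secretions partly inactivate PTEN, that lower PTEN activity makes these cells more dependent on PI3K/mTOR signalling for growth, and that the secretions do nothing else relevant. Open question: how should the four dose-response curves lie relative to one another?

I start with what the secretions can act on. In PTEN-positive cells they lower PTEN activity, increasing dependence on the pathway, so less gedatolisib should be needed to suppress growth. In null cells there is no PTEN to inactivate and, by assumption, nothing else relevant happens. Normalizing each condition to its own vehicle removes differences in baseline staining, and subconfluence keeps crowding from flattening the response.

Could something peculiar to gedatolisib produce the pattern? An off-target effect would have to be strong at low nanomolar concentrations, where this drug already inhibits its intended targets, and also track both PTEN status and medium. I find that unlikely. Nonspecific toxicity near 1000 nM would mostly bring the bottoms of the curves together. The phospho-S6 kinase blots will show whether the pathway is inhibited at the low doses.

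Plotting relative staining against dose, I expect PTEN-positive cells in serum-free medium to lie furthest right, with the highest IC50. The two PTEN-null curves should roughly coincide and lie furthest left. PTEN-positive cells in conditioned medium should fall in between, shifted towards the null curves without reaching them, because inactivation is only partial. The assumptions fix that order, but not the size of the gaps.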